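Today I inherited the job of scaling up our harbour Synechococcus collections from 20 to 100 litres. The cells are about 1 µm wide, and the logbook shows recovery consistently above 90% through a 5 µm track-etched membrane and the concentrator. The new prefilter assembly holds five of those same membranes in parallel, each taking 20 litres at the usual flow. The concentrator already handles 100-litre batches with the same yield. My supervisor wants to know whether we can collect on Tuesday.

Does this change give the cells anywhere new to lodge? It would if we were moving to fibrous cartridges, which can hold back a third or more of such cells even at 20 µm. Then I would start near 35 µm and select by recovery. But this assembly uses our existing membrane, with its discrete holes, and each disc sees the same flow and load as before. The logbook's recovery should carry over. I'll keep the 5 µm rating, take our routine counts and tell my supervisor that Tuesday is fine.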